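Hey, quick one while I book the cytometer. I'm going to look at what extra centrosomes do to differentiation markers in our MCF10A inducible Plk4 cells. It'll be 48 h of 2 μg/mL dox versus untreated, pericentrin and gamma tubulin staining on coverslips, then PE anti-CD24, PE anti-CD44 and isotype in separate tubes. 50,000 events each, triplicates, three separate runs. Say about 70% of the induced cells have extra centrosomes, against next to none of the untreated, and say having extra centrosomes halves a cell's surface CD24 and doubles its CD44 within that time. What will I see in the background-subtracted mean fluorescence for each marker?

Let's start with what the cytometer measures, which is PE light per cell. With saturating antibody and a signal on scale, that tracks surface antigen once we subtract background. The tube doesn't distinguish cells by centrosome number, so we get a weighted average of the 70% that changed and the 30% that didn't.

Setting untreated to 1, we have 0.7 × 0.5 + 0.3 × 1 = 0.65 for CD24. For CD44 we have 0.7 × 2 + 0.3 × 1 = 1.7.

Now, what would we see if extra centrosomes did nothing? We'd expect both ratios near 1, unless doxycycline or excess Plk4 moved the markers independently. Doxycycline can affect mitochondrial translation and growth at this dose, but cancelling our signal would require a rise of about 50% in CD24 and a fall of about 40% in CD44. Mimicking it would take similarly large, opposing shifts. Neither seems likely in 48 hours, and we have no particular reason to expect that of the kinase either. Doxycycline-treated parental cells would help if you later need to establish the cause.

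Could something else add light? Doxycycline fluoresces weakly, mainly under UV or violet excitation, so it should contribute little in PE, and subtracting each condition's own isotype removes it. Slightly larger induced cells could raise both markers, but that would show in scatter and wouldn't produce opposite changes.

So we should see background-subtracted CD24 at about 0.65 times untreated, a 35% fall, and CD44 at about 1.7 times untreated, a 70% rise. Use arithmetic means for those figures, since geometric means would give about 0.62 and 1.62. The histograms will probably shift and broaden without splitting into two clean peaks, because twofold is small against the usual cell-to-cell spread.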